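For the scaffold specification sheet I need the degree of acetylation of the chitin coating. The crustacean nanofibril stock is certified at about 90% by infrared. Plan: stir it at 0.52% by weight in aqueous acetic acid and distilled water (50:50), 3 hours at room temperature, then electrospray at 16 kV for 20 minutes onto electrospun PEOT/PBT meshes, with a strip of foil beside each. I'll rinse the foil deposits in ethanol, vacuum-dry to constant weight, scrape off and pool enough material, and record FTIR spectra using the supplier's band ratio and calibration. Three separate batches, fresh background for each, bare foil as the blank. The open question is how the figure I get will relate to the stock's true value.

The detail to weigh is the three hours in acetic acid, since the degree of acetylation depends on amide bonds that acid can in principle hydrolyse. For the coating to differ from the stock, the solvent would have to remove or add acetyl groups on several percent of the sugar units.

These conditions are far too mild for that. Deacetylating chitin normally takes hot, concentrated alkali, and appreciable acid hydrolysis needs strong mineral acid, usually with heat. Acetic acid is weak, the mixture stays at room temperature, and many of the amides are buried in crystalline fibrils. Adding acetyl groups would need an activated reagent such as acetic anhydride. The acid simply protonates accessible amines among the roughly 10% of units that are already deacetylated, which helps the fibrils disperse. Electrospraying charges and dries the droplets without meaningfully changing the chitin's covalent structure.

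Leftover acetic acid and water could contribute absorbance near the amide bands, but the ethanol rinse and drying to constant weight remove the free solvent. Any acetate retained as a counterion is limited by the small number of amines, so its effect should be minor. Sampling from foil keeps the PEOT/PBT bands out of the spectrum while collecting the same spray that reaches the mesh. Using the supplier's band ratio and calibration also puts the result on the same scale as the certificate.

The coating should therefore read about 90%, matching the stock within the ordinary uncertainty of the infrared method, roughly a few percentage points. A difference of one or two points would not indicate a chemical change. On the specification sheet, enter the mean and standard deviation of the three batches, state the band ratio and calibration, and note that the material was collected on foil alongside the meshes.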